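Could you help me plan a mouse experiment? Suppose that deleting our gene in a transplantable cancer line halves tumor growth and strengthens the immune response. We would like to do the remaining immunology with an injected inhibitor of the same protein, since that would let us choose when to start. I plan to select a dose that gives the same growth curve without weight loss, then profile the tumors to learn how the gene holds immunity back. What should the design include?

First establish that the inhibitor has the deletion's immune effect, because equal growth curves can arise in different ways. In subcutaneous Lewis lung carcinoma, Ago2 deletion and acriflavine at 12.5 mg/kg each roughly halve growth. However, deletion raises leukocyte numbers and needs adaptive immunity, whereas the drug lowers them and works without it, all while the mice hold their weight. Labs differ in their results on this, and your compound could go either way, so start with these checks.

1. Confirm pathway inhibition with a reporter. Test whether the drug loses its effect on knockout tumors and regains it when you restore the gene. This addresses target dependence only, and acriflavine passes all of it.

2. Implant three groups together: wild-type tumors for vehicle, wild-type tumors for drug, and knockout tumors for vehicle. Include enough animals for two harvests.

3. Collect all groups around the fifth day of treatment and again about 17 days after implantation, adjusting those dates if your line grows at a very different pace. Shared dates keep tumor age from being mistaken for a treatment effect.

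4. Weigh and dissociate each sample, then count live CD45+ cells by flow cytometry with counting beads. Scale up to the whole sample and divide by its mass in milligrams. Note whether drug and deletion each raise or lower that value relative to the wild-type vehicle group.

5. Follow growth with drug versus vehicle, and knockout versus wild type, in immunocompetent mice and in Rag2-deficient mice of the same background. A benefit that persists in the latter does not require T or B cells.

Steps 4 and 5 decide the matter. Move to the inhibitor if it agrees with deletion on both the direction of infiltration and the need for adaptive immunity. Otherwise, do the mechanistic profiling in the knockout.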